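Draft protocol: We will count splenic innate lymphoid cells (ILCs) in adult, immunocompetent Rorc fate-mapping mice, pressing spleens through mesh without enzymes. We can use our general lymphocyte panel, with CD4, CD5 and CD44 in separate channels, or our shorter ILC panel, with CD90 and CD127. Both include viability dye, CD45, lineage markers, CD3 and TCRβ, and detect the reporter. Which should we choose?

Comments: Loss of epitopes during digestion is no concern, since you use no enzymes. What matters is that a record of past gene expression defines your cells, and such records include every lineage that ever used the gene. Trpv1-Cre, meant for pain and temperature neurons, likewise marks some position-sensing neurons through embryonic expression.

Your reporter also marks αβ T cells, which can downregulate CD3 and TCRβ and share CD90 and CD127. The shorter panel would therefore overcount ILCs.

Apparent T cells can fill roughly 40–80% of the gate, but remain CD5-high, so choose the general panel.

1. Gate live, single, CD45-positive, reporter-positive cells lacking lineage markers, CD3 and TCRβ.
2. Set the CD5 boundary using a fluorescence-minus-one control and the sample's T cells.
3. Report only CD5-negative cells as ILCs.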